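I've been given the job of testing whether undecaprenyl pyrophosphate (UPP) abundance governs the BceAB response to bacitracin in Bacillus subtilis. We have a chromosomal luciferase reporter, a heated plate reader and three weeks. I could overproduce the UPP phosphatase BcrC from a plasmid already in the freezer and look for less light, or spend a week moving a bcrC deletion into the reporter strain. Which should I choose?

The plasmid is quicker, but its predicted outcome is simply a loss of signal. Many disturbances produce that, so seeing it would do little to single out my hypothesis. I could spend three weeks documenting dimmer cells and mistakenly attribute them to scarce UPP.

This is a real possibility with BcrC: overproduction can halve the output, dampen responses to unrelated targets too, and leave growth looking normal. There is no known explanation, and experience differs between labs, so I would have to check it in our background.

A sharper prediction concerns dose. At low occupancy, the amount of complex is proportional to drug times target, so more UPP should mean that less bacitracin is needed. Accumulation can show this clearly here, lowering the half-maximal dose (EC50) by as much as about a hundredfold.

I'll take the deletion, with a complemented strain and the overproducer alongside. My dilutions will include zero, extend well over a hundredfold below the parent's EC50, and remain subinhibitory for each strain. I'll read luminescence per OD at about 30 minutes, normalise each curve to its own range, and compare shared and separate EC50 fits by F test. The shift will count as evidence only if it is absent with mersacidin, which binds lipid II.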